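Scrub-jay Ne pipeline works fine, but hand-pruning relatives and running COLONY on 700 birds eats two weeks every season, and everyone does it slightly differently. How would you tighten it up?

Replace hand-pruning with one rule, since differences in pruning can shift Ne substantially. Remove duplicates and failed genotypes, simulate known kin from your allele frequencies to set a first-degree threshold (around 0.45), and thin those pairs only within about one territory width. That targets undispersed young. In densely sampled families, wider pruning can remove neighbouring breeders and lower COLONY's estimate, though you'd expect a rise. This may not hold for jays or large SNP panels, so test it once.

If the annual effective number of breeders would do, skip pruning and shrink the job. Enter only that season's young as offspring, with adults as candidate parents and any securely known mothers specified, and label the result accordingly. If some territories are oversampled, subsample by a fixed rule that ignores kinship.

Try the combined full and pairwise likelihood method (FPLS) at medium length, with three seeds running in parallel from the command line. Compare it once against full likelihood, and keep the slower method if they disagree. If you use SNPs, a few hundred informative, unlinked ones are plenty.

Put everything in one version-controlled script that filters genotypes, writes the COLONY input and produces the report, with the pruning rule, mating system, prior, error rates and software version fixed. Add an LD estimate from NeEstimator as a quick cross-check. That should cut the hands-on work to about a day.

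Before switching, run last season unpruned and at half, one and two territory widths, noting sample sizes and checking against Ne from lifetime breeding records if available. Then reprocess the earlier seasons from the unpruned files with your chosen rule. Otherwise the change of method could look like a population trend.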